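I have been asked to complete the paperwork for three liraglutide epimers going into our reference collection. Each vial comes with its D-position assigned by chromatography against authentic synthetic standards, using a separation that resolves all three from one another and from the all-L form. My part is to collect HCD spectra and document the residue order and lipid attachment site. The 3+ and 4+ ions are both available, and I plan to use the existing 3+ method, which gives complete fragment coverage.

Liraglutide epimers and a 3+ precursor give me a moment's pause. When the task is to locate a D-residue from intensity differences against the all-L form, charge matters a great deal: 4+ marks central sites through doubly charged y ions, and 3+ does not, despite its coverage.

But the D-positions in these vials come from chromatography against standards. Nothing I report about stereochemistry will depend on a fragment's intensity. Residue order and lipid position are read from fragment masses, and for that, coverage is exactly the right reason to choose a precursor.

So the work is ordinary sequence confirmation.

First, I will check calibration and run the all-L material with the existing method, to see that it gives its usual coverage. I will put blanks between vials to watch for carryover.

Second, I will check each epimer's intact mass against the calculated value, lipid included. All three should agree, since inversion does not change mass.

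Third, I will isolate 3+, fragment it at the method's usual energy, and match b and y ions within 10 ppm, checking their charges from isotope spacing.

Fourth, I will map the matched cleavages along the chain. Fragments containing the modified residue should carry the side chain's added mass, and those lacking it should not. The cleavages on either side will fix the attachment site. If there is a gap, I can adjust the energy or add another charge to fill it.

Finally, I will record what supports each claim. The spectra support sequence and attachment site, with the usual caveat that b and y masses cannot tell leucine from isoleucine. The chromatography supports configuration. If the epimers' spectra look just like the all-L spectrum, that takes nothing away from their assignments.

I have no need to screen charges for intensity contrast. I will run the 3+ method as it stands.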